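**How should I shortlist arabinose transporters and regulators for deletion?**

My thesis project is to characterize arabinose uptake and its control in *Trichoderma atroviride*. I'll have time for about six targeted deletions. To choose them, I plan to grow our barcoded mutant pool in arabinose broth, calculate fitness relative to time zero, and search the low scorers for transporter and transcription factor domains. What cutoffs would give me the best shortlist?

Fitness scores against time zero (T0) barely repeat between liquid mycelial cultures of this fungus. Expect R of about 0.1, compared with about 0.6 when you sequence new conidia from agar. That holds on glucose, xylose and fructose, so I'd plan for it on arabinose. Strong defects in known sugar genes appear in either format, but a plausible domain won't make a noisy hit real. Settle the format before the cutoffs.

1. Make arabinose medium and a matched glucose control, each as broth and agar. Verify that both agars support sporulation.
2. Take everything from one conidial pool. For both formats, make T0 from mycelium grown for 48 hours in potato dextrose broth plus amino acids, nucleic acids and vitamins.
3. Run each combination in triplicate. Take mycelium from broth after 48 hours, and new conidia from agar after 84 hours at 28 °C.
4. Score arabinose against glucose, then compare replicate correlation, scatter and depletion of known pentose pathway mutants. This is the key step. No one has pinned down why plates correlate better, and if they mainly widen the score range, their edge could fade in this comparison.
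5. If both disappoint, increase the starting population, sequencing depth and number of biological replicates. These changes may or may not help, so redo the comparison.
6. With a format that works, keep genes with log2 fitness below −1.5 and t below −3 against both T0 and glucose. This filters out generally impaired mutants, though it's unclear how thoroughly it removes poor sporulators, which matters for your regulators.
7. Check that known pathway genes survive. If they lack enough reads, reduce the minimum from 20 counts per gene to 10, accepting slightly weaker correlation.

Only then search for domains. Broth is fine if the pilot shows both formats doing comparably well. If agar remains clearly stronger, draw your six deletions from a spore-to-spore screen.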